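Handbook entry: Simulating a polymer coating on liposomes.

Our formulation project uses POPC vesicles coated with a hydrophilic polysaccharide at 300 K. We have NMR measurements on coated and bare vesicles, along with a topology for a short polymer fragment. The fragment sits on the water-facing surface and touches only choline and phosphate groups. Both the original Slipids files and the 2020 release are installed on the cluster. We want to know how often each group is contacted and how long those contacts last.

The usual approach is to take the release with the best headgroup and glycerol order, which is the 2020 update. Its flaw lies lower in the lipid. It worsens sn-1 order, creates false differences between paired hydrogens at C2 and C3, and brings both esters to one depth while the area per lipid looks normal. That matters when a solute touches the esters or its depth is measured against them.

This fragment touches only choline and phosphate, so the usual choice is right. Use the 2020 release as follows.

1. Equilibrate a bare bilayer at 300 K with Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm. Much shorter cutoffs can alter lipid packing.

2. Compare its area per lipid and thickness with experimental values for that temperature. This catches ordinary setup mistakes before you spend time on the polymer.

3. Calculate S = ⟨3cos²θ − 1⟩/2 for every headgroup and glycerol hydrogen, where θ is the angle between the C–H bond and the bilayer normal. Average the absolute deviations from NMR for this region alone, because the many chain hydrogens would dominate a whole-lipid average.

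4. Add the fragment and keep the same settings, so that the bare bilayer remains a valid control. Discard the period during which contact counts are still drifting.

5. Count choline and phosphate contacts separately, taking each distance threshold from the first minimum of its radial distribution function. Record their durations too. Estimate uncertainties from time blocks, since neighboring frames are correlated.

6. Report the release and its weaker description of the upper sn-1 chain, so that nobody reuses the setup unchecked for a buried solute. The present question needs no comparison of ester depths between versions.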